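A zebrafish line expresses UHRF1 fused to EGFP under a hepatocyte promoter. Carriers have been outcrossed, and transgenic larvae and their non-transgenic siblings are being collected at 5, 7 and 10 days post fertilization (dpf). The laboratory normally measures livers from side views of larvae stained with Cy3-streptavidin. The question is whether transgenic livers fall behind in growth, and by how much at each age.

Start with what produces an outline. Streptavidin binds endogenous biotin, whose abundance depends on the condition of the hepatocytes. If A is the true projected area and f is the fraction that stains, the traced area is fA. Therefore:

Measured size ratio = true size ratio × (f in transgenics / f in siblings).

A shared protocol does not make those fractions equal. UHRF1-overexpressing livers stain at 5 dpf but lose staining by 7 dpf, probably because hepatocyte functions decline, while siblings keep staining. As f approaches zero, an existing liver appears to vanish. Excluding unstained larvae could then eliminate the transgenic group.

Each group needs a label that fills its liver. EGFP remains visible in transgenics, and Cy3 works in siblings. Using both is fair only if they mark the same boundary, which leads to this procedure.

1. Fix overnight in 4% paraformaldehyde, dehydrate into methanol, hold overnight at 4°C, and rehydrate. Block for 90 minutes in 3% BSA, then apply 1:500 Cy3-streptavidin overnight at 4°C.
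2. Omit peroxide bleaching. If EGFP does not survive processing, stain with anti-GFP.
3. Photograph left sides in both channels at every age. Unstained transgenic livers beside normally stained siblings argue against technical failure.
4. At 5 dpf, trace each transgenic left lobe independently in each channel, excluding gut and yolk. Compute d = ln(EGFP area / Cy3 area), in which A cancels.
5. Require the confidence interval of exp(mean d) to lie near one relative to the effect sought, with no trend in d against size.
6. If so, trace transgenics by EGFP and siblings by Cy3 at all ages. Otherwise, use sections or an independent reporter in both groups.

Support comes from one model, and later agreement is assumed. Check some older livers anatomically, because EGFP can miss silenced or dedifferentiated tissue. Report projected left-lobe area, each group's label and, separately, staining loss.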